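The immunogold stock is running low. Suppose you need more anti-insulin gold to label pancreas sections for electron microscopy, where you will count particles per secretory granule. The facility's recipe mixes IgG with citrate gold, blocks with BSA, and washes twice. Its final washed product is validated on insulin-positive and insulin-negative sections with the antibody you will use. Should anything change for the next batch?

Keep the recipe and adsorb the antibody as usual. Trouble can arise when citrate gold is backfilled with excess PEG-thiol and washed, leaving unmodified antibody undetectable. A sulfur-terminated PEG linker then keeps about half the input attached. Because experience varies from lab to lab, any conjugate should be judged by checking antigen binding in its finished state. Your facility's validation does that, with this antibody and after the real blocking and washes. Make the new batch the same way, include your routine control sections, and count the granule labeling.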